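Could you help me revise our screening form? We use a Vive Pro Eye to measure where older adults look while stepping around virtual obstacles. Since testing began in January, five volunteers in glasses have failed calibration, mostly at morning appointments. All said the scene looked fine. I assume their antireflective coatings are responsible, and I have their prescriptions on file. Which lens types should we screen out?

Leave the form alone for now and rebook those five. Spectacle frames can fold the rubber light shields at the bottom of the headset over its infrared illuminators, even while the scene looks fine. Cold mornings also make fog likely.

Run the headset ahead of the appointment, long enough that neither its lenses nor the glasses mist up when worn. Most importantly, hold the rubber flaps down and away from the lenses as you fit it, and make sure they stay there. Calibrate in glasses. If that fails, take it off, recheck flaps and fog, and try again before turning to the volunteer's own contacts.

This usually works, though it rests on practical experience rather than controlled testing, so log who still fails.

Expect noisier gaze with glasses even then. Show head-fixed targets covering your obstacle directions and distances, and take the mean and standard deviation of angular error from 0.5 to 1.5 seconds after each appears. Check each eye, including for frozen values, and refit if you cannot tell obstacles apart.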